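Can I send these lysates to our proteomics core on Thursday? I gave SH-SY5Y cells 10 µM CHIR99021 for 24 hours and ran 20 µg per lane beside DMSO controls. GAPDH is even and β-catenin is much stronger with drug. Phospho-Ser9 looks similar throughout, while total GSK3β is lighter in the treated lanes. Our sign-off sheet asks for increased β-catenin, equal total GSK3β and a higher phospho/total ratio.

**Best answer:** Yes, provided the β-catenin increase exceeds the spread among your DMSO replicates. Amend the sheet, though, because this exposure can lower GSK3β protein itself in SH-SY5Y cells, and insisting on equal totals would discard good batches. Divide each band by its lane's GAPDH, then by the corresponding DMSO value. Sign off on β-catenin and even loading. Drop the ratio requirement too: your lighter total band raises it without any additional phosphorylated protein. If you report that ratio, put both normalized components next to it.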